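How can a test be perfectly repeatable and still wrong? The standard PCR for typing Listeria infers surface antigens from marker genes. Some strains have lost or gained those genes while keeping their antigens, so they are counted as serotype 1/2b when they aren't. Only independent evidence, such as serology, exposes them.

My other reading concerns fly lines supposed to activate genes only in salivary glands. Coupled to a cell-death gene, several kill all the larvae, probably by acting in vital tissues as well, and the glands look indispensable. In both cases, an identifier seems to have been trusted beyond the range over which it was checked.

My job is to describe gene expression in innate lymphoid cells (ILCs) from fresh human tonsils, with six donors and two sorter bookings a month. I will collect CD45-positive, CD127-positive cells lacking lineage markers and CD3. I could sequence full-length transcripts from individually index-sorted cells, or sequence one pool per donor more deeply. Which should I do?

My gate, like the bands and the fly lines, substitutes a few markers for identity. The likely unintended members are T cells, which are plentiful and share CD127. If some have little surface CD3, pooling would credit their transcripts to ILCs, and agreement among donors would reveal no more than repeating the PCR.

In Rorc fate-mapping mice, apparent T cells can be roughly 40–80% of the ILC gate even after CD3 and TCRβ exclusion, and the remedy is to remove CD5-positive cells. For tonsil this is only a suspicion, and some human ILCs express CD5, so I can't simply copy the exclusion.

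I'll sequence individual cells, recording CD5 in its own channel and keeping both fractions. Productively rearranged receptor transcripts should identify T cells, whereas constant-region transcripts alone won't prove it. I'll exclude by CD5 only if it separates those cells from the ILCs.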